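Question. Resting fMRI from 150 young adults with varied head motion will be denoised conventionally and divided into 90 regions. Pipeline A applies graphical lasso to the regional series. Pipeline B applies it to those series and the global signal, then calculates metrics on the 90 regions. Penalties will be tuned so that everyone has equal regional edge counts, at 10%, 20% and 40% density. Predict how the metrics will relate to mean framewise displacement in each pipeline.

Model answer. One might fear that people who move will simply have more edges, but the edge counts are equalised.

The significant point is that B attempts statistical control from within a penalised estimate. Control depends on the nuisance variable receiving its full weight, and a penalty can deny it that weight. A variable left with no connections adjusts nothing.

The global signal may suffer this fate in B, although the mechanism has not been demonstrated. In practice, B should show essentially the same motion relationships as A. Both should have prominent associations at 10% and 20%, and few at 40%. That pattern is known from limited evidence in young adults, and cannot be deduced from the penalty. Anyone treating B as corrected would risk interpreting movement as neural variation.

An extra node is thus no substitute for global signal regression, and graphical lasso alone offers little protection at about 5–25% density. To reduce the associations, add a pipeline C that fits x = a + b·g + e for each regional series x and global signal g, then estimates the graph from e. Compare its motion correlations with A's by a paired bootstrap over people, expecting them to be smaller in the sparse graphs, though not necessarily zero.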